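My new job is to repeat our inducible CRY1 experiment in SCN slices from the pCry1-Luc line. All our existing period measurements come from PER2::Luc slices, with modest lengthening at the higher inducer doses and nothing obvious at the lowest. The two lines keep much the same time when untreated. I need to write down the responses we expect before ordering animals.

Copying the old effects would probably leave my predictions too low. The earlier reporter alters PER2, which binds CRY1, while the new one leaves it intact. Sensitivity can differ despite similar resting periods.

I will predict an extra 0.7–1 h across 1–10 mM alkyne-lysine. That means up to about twice the lengthening at higher doses and a clear effect at the lowest, which stays in. Support is still slim and the mechanism unproven, so I will first check both lines side by side using one virus stock.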